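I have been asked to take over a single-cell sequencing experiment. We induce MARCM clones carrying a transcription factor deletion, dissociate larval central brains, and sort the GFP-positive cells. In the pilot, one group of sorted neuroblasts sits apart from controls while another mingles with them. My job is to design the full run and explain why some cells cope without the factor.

The standard pipeline calls every sorted cell mutant, yet a sorter also collects heterozygous lineages whose neuroblast has heritably silenced tub-GAL80. My coping cells may still have the gene. Missing GAL80 reads will not help, since both kinds lack them. I need a GAL4-independent fluorescent marker distal to the FRT on the GAL80 arm, so I can collect green cells that have lost it. Before interpreting the pilot, I will also image intact brains and divide clones per lobe in matched uninduced siblings by the induced count, estimating the proportion of false lineages.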